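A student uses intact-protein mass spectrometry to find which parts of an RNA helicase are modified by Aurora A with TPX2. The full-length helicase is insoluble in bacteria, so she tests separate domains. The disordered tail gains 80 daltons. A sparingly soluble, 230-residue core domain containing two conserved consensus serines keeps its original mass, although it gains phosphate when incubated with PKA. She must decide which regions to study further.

**1. Can she exclude the core?**

No. A bacterial fragment can resist phosphorylation, perhaps through misfolding, while a shorter piece of it reacts efficiently. Neither the correct mass nor modification by PKA shows that the Aurora sites are properly presented. How often sites are missed this way is unknown, so she must test it.

**2. What should she measure next?**

She should express about 120 residues around the serines, cutting in loops and retaining flanking sequence. She should record solubility and assay equal molar amounts of this piece and its parent, with kinase-dead controls. A reproducible, kinase-dependent gain of 80 daltons in either keeps the core under study. Only failure of short, soluble versions justifies provisionally dropping it.

**3. If the short piece reacts less than the tail, should its sites rank lower?**

No. Reactivity does not measure biological importance, so conserved sites from both regions go into mutagenesis and rescue tests. Because trimming can expose buried serines, she should also identify the modified residue by tandem mass spectrometry and seek it in helicase from cells.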